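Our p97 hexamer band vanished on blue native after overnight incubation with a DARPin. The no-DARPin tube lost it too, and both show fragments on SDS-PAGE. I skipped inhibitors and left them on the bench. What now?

This looks like proteolysis during the warm night. The control degraded too, so it tells you nothing about the DARPin yet.

1. Run your p97 stock on SDS-PAGE. If it is intact, carry on with a fresh aliquot. If it is clipped, repurify cold with inhibitors, finishing with size exclusion.
2. Repeat with EDTA-free inhibitor cocktail in fresh, filtered buffer for 30 to 60 minutes on ice, which is usually enough for binding. Try 1 µM p97 subunits with 2 to 3 µM DARPin.
3. Run blue native and SDS-PAGE together, including freshly thawed p97 and the no-DARPin control.

If you need overnight, use 4 °C. Should p97 stay intact but the shift be too small to see, check for DARPin co-elution by size exclusion.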